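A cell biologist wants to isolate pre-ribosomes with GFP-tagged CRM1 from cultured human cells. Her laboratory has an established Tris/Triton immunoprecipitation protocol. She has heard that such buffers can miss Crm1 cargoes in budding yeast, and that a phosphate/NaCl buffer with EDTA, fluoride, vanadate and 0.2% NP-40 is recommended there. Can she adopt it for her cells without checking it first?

What happens in budding yeast?

Tris/acetate/magnesium/Triton pulldowns can lack even known Crm1 cargoes. The phosphate recipe yields 35S, 27S and 20S pre-rRNAs without supplemental Ran.

Does that justify switching outright?

No. The benefit may or may not carry over to human extracts, and coprecipitation in EDTA does not demonstrate intact particles.

How should she choose?

She should run tagged and untagged extracts in both buffers and measure known human pre-ribosomal cargoes at comparable bait recovery. Her established protocol stays if it recovers them, and she changes over if only phosphate enriches them.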